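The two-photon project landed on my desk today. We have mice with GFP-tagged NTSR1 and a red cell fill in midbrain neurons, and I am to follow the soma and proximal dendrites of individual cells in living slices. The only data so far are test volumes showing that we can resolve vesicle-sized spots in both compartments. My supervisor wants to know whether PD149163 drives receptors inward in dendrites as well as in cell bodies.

What will these receptors have been through before my first volume? The blade probably makes the tissue release its own neurotensin. With standard recovery, I could start with receptors already in vesicles and little left on the membrane, then wrongly call a dendrite unresponsive. Better optics cannot fix that. The essential step is to keep a reversible antagonist on the tissue until it reaches the microscope.

1. I will cut 250 μm slices at 4 °C in carbogenated solution containing (mM) 87 NaCl, 75 sucrose, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 0.5 CaCl₂ and 7 MgCl₂.
2. They will recover in that solution **plus 1 μM SR48692** for 30 minutes at 33 °C, then wait at room temperature, still in antagonist.
3. Only when its turn comes will a slice enter drug-free, carbogenated ACSF at 31–34 °C, containing (mM) 125 NaCl, 25 NaHCO₃, 25 glucose, 2.5 KCl, 1.25 NaH₂PO₄, 2 CaCl₂ and 1 MgCl₂.
4. I will collect a starting volume, perfuse 10 μM PD149163, and rescan every 15 minutes for an hour, comparing each compartment with its initial puncta count. Some initial spots are normal.
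5. Between runs, I will rinse parts that touched antagonist with 70% ethanol and then water, and replace parts that touched agonist.

Lingering blocker is my obvious worry, but this much agonist should work despite it. I expect counts to pull away from controls in 15–30 minutes. Those controls will be untreated slices and slices never taken out of antagonist, and both should stay steady or decline slightly. If membranes are well labeled but responses lag, I will wash longer. I won't infer potency or onset kinetics, since residual drug could shift them.

Support for the pretreatment is limited, and peptide release is an inference. My first session should include agonist on conventionally recovered slices, so I can see what protection buys us.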